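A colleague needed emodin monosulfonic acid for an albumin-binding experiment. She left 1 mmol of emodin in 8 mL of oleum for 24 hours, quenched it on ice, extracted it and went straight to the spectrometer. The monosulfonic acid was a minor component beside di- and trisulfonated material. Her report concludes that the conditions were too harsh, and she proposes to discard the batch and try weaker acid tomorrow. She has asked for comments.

She should keep this batch, because her spectrum caught a mixture that was still reacting. About three hours of stirring the acidic residue in acetonitrile/hexane, without heat, should reverse the surplus sulfonation and leave a single monosulfonic acid. One might expect only the most crowded group to leave, stranding a disulfonic acid, but in emodin the disulfonated material disappears too. I would repeat the NMR on every phase after one and three hours, using an internal standard to confirm that the product grows. The column can follow when conversion is complete.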